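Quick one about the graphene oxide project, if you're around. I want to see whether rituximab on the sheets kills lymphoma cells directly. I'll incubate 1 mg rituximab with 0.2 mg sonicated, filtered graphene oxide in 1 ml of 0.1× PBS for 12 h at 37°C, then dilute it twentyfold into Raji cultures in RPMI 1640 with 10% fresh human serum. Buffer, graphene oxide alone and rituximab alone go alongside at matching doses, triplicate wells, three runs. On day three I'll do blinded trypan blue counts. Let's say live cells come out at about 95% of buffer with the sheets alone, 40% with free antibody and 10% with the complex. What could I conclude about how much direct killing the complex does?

You couldn't tell how much is direct killing, or even whether any is. You'd know that the complex leaves 90% fewer live cells than buffer, and a quarter as many as free antibody, in the presence of human serum.

The serum is what stops me. If it were heat-inactivated, I wouldn't worry much about residual complement, but yours is fresh, so complement is active. You'll have 50 μg/ml rituximab, ample to coat CD20, and Raji cells are readily lysed by rituximab plus human complement, even at 10% serum. That could explain much of the drop to 40% with free antibody.

Nor can you subtract that and call the remainder direct. C1q binds best to clustered Fc regions, so packing antibody onto sheets could improve complement activation enough to take you from 40% to 10%. The sheets-alone control doesn't address this, because it has no antibody to direct complement onto the cells.

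Run the same four arms with the same serum, both fresh and heated at 56°C for 30 minutes. C5-blocked serum would be a good confirmation. Add a death readout at a few hours and on day three, since low live counts can also reflect growth arrest, and disperse any antibody-induced clumps before counting. Death that persists without functional complement, compared with the matching controls, is what you could call direct killing.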